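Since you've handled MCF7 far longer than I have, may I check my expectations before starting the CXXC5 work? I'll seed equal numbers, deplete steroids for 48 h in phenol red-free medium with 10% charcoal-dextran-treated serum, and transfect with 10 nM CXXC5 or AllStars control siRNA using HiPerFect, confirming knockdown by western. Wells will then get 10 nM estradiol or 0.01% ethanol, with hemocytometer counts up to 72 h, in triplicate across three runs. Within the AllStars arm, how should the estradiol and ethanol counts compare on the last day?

Your counts reflect the cells that attached, divided and survived, so anything that limits growth could narrow the estradiol effect. The transfection is one candidate, because lipid and siRNA can stress cells regardless of sequence. However, 10 nM siRNA with HiPerFect is mild, and both sets of AllStars wells receive it. To erase the difference, it would have to nearly arrest the cells or disable estrogen receptor signalling, and a slight slowing of both sets is much more likely.

Residual estrogen could also keep the ethanol wells growing. Forty-eight hours in stripped, phenol red-free medium will not remove every trace of its effects, but it normally leaves a clear response to 10 nM estradiol, which saturates the receptor. Ethanol at 0.01% is negligible. If there were no hormone response, the two curves would simply overlap, as nothing else differs between these wells.

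I would expect clearly more cells with estradiol at 72 hours, roughly 1.5 to 2 times the ethanol count, depending on your subline and provided the wells stay subconfluent. Expect little separation at 24 hours and some continued growth in ethanol. That makes a sound baseline for judging the CXXC5 knockdown.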